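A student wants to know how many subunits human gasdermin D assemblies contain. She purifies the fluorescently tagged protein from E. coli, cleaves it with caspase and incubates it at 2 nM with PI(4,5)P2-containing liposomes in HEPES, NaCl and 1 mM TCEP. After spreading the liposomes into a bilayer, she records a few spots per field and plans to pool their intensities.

**What should she change first?**
She should omit TCEP, including carryover from both protein stocks. At 1 mM, common reductants can suppress stable membrane binding of nanomolar gasdermin D.

**Why not simply pool intensities?**
Uninserted protein washes away, so brightness misses the loss. She should first compare spots per area with and without TCEP. That check matters because the evidence concerns mouse protein, and laboratories disagree.

**Don't the cysteines need protection?**
They may already be S-acylated, even from E. coli. She should test by blocking free thiols, then capturing those that hydroxylamine exposes.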